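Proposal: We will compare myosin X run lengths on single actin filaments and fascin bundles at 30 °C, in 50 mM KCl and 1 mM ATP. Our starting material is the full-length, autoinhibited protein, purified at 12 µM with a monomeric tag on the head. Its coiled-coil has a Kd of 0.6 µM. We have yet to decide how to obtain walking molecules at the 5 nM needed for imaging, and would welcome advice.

Review: The protein will pass from far above its Kd to far below it in one pipetting step. Any assembly treated this way retains its earlier composition for a time, which is set by the off-rate and cannot be read from the affinity.

Here about 85% of chains are paired in storage, against under 2% once the imaging solution has settled. Designing around the lower figure could badly underestimate activity, and lead the authors to a fusion that alters the very track preference they hope to measure.

I recommend using the protein as it is. Full-length myosin X supplies enough active dimers when loaded straight after dilution, probably because they separate slowly. It needs neither cargo nor forced pairing, since the uninhibited minority suffices. The methods should specify that the stock stays at 12 µM, that tracks are laid down beforehand, and that each chamber immediately receives its own 5 nM dilution. Film at 5–10 frames per second, and count runs in unbleached fields over time to establish how long a chamber remains useful.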